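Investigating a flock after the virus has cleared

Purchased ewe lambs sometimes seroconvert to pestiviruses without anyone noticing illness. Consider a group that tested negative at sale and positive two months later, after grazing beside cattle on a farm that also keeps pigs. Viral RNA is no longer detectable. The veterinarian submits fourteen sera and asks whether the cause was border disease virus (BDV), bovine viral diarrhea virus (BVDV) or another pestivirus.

Neutralization can differ more between strains of one pestivirus species than between species. In particular, sheep antibodies to an ovine relative of classical swine fever virus (CSFV) may be dozens of times more potent against CSFV genotype 2 than genotype 1, with BDV in the middle. A panel relying on genotype 1 therefore tends to blame BDV.

Request both genotypes at the outset, ideally Alfort/187 for genotype 1 and Diepholz and Catalonia01 for genotype 2. Test BVDV-1, BVDV-2 and two BDV strains, one local, alongside them, adding the ovine virus where possible. Carry every titration to its endpoint.

Rank the species by their highest single titer, and look for a fourfold lead shared across the animals. BDV is probable only when it also outranks genotype 2. A fourfold lead of genotype 2 over BDV and BVDV suggests the ovine relative and calls for official exclusion of CSFV.

This reading rests on limited evidence and may not hold for old or mixed infections. Verify it by sequencing any viral RNA found at the next lambing.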